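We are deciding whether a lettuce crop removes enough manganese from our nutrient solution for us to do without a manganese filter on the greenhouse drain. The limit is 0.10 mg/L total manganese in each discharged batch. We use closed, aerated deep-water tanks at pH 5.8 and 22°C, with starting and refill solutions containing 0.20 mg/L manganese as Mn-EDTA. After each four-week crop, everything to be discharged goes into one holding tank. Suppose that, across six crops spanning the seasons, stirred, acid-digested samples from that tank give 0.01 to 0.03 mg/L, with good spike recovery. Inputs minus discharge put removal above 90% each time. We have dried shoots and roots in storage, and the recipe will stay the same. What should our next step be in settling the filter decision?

Your limit applies to total manganese in each discharged batch, and that is what you have measured. Six crops across the seasons gave 0.01 to 0.03 mg/L, so even the highest result is less than a third of the limit. The question is whether anything could make those numbers falsely reassuring.

EDTA keeps manganese dissolved and could hide it from some tests, but acid digestion and good spike recovery make that unlikely here. Particles could settle in the holding tank and escape sampling, but you stirred it and digested the samples. Transpiration concentrates the solution and refills add manganese, yet both effects are already included in the final concentration.

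Aeration does supply oxygen that could turn manganese into insoluble oxides. That reaction is very slow at pH 5.8, although microbes on roots and walls could help it along. Your balance therefore does not prove that the lettuce absorbed everything that disappeared.

Would that change the decision? It would if deposits left through an unsampled drain, but everything discharged passes through the one tank. Deposits might build up and break loose, but six crops have shown no such excursion, and the recipe is staying the same. Uptake is also a perfectly plausible explanation, since lettuce needs manganese and you supply little.

It is tempting to analyze the stored shoots and roots because they are available. That would tell you more about where the manganese went, although root values would mix uptake with surface deposits. Whether tissue recovery came out high or low, the discharged water would still have met the limit, so the decision need not wait for it.

Go ahead without the filter, and write up the six crops as the basis for that choice. Keep the same stirred, digested manganese test on each batch before release. I am confident in this decision for the present recipe and operation, and I expect future batches to remain comfortably below the limit.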